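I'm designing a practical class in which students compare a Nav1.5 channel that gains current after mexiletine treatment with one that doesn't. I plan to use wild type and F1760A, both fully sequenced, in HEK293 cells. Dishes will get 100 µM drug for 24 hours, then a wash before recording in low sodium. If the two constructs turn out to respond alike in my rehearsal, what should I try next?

Best answer: A plasmid mix-up would be the obvious suspect, but your sequencing covers that.

Notice that you are treating "drug-resistant" as a property of the mutant, when it describes only the response that someone measured. A protein can lose its rapid response to a compound and keep a slow one, probably because the compound binds differently while the protein is being trafficked.

F1760A is resistant in the sense of acute block. Its current still goes up after a day in mexiletine, so similar responses are what you should expect. You could lose weeks adjusting the incubation, or send students away believing that the local anesthetic region has no part in enhancement.

Try Y1767A next, or better, put it in the first rehearsal. Mexiletine produces essentially no increase in that mutant. Keep 100 µM and 24 hours, since the evidence for this contrast rests on those conditions. Divide each transfection into drug and vehicle dishes, hold near −140 mV with full availability confirmed, and pool the class's recordings. Students should find a drug-to-vehicle ratio above one for wild type and around one for Y1767A.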